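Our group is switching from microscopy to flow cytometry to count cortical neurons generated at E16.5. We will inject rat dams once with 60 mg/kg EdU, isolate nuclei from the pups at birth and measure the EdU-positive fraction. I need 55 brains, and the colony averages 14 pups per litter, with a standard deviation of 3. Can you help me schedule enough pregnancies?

Every sample reaching your cytometer comes from an embryo that took up EdU and then had to survive until delivery. During those days, EdU can damage cells as they divide. Single doses above about 25 mg/kg can therefore shrink litters, and injecting fairly late is no assurance against this.

Use 25 mg/kg before considering extra pregnancies. Litters generally hold up at 10 to 25 mg/kg, and click detection is sensitive. Confirm separation on your instrument against nuclei from an uninjected litter, and optimize the staining first if it is poor.

For about 95% assurance, you need n dams such that n × 14 × r − 1.645 × 3 × √n ≥ 55, where r is the share of pups retained. With r near one, five suffice. Staying at 60 mg/kg would require a pilot estimate of r, including wholly lost litters as zeros.

The dose boundary is not precisely known, so start with two dams and compare their live births with colony figures. If pups are few and the positive peak is distinct, reduce toward 10 mg/kg.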